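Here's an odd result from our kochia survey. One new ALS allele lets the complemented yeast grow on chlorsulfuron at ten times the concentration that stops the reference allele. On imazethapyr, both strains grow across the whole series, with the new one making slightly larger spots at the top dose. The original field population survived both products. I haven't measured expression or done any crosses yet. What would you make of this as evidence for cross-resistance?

You have good preliminary evidence for chlorsulfuron resistance, but the imazethapyr test is inconclusive. Because the reference strain was never stopped, slightly larger spots could reflect inoculum, expression or general vigour as easily as resistance. Field survival does not settle it either, since the population could carry other ALS alleles or metabolise the herbicide.

I would take these steps next:

- Find conditions that inhibit the reference, since those that suit chlorsulfuron may not suit imazethapyr. Use medium without valine, leucine or isoleucine, as markers allow, and extend imazethapyr into the low millimolar range if soluble. Acidity may help uptake, so compare your usual pH with medium buffered near pH 3 and 4.5, each with an untreated control. Weaker expression or a pump-deficient host may help, but even a potent herbicide can remain inactive in yeast.
- Compare liquid growth curves from three independent transformants per allele, each normalised to its untreated control. Include Trp574Leu as a known cross-resistant allele, and check protein levels, since higher expression could also contribute to the chlorsulfuron shift.
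- Measure ALS inhibition by both herbicides in fresh extracts. This is the most direct test because it bypasses uptake, and I would choose it if you can only do one experiment.

A clear imazethapyr IC50 shift would support cross-resistance at the enzyme, and cosegregation with survival in an F2 would connect it to the plants. For now, report that the allele is associated with roughly tenfold greater chlorsulfuron tolerance in yeast, with its imazethapyr response unresolved.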